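Dye-based DNA assays exist to let researchers measure out the right amount of a sample. They underestimate the DNA of phage T4, however, probably because its bases carry sugars that disturb the dye. An assay calibrated on ordinary material can mistake unusual material for less material.

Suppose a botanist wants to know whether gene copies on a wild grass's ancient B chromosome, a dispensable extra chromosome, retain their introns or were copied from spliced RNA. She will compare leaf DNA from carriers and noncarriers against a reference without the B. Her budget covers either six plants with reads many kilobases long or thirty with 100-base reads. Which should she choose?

She too is measuring possibly unusual material against an ordinary standard, and extra samples cannot correct a blind spot they all share. Alignment software takes the dye's place, with accumulated mutations in place of sugars. Introns generally change faster than exons, so their short reads may be discarded, making intact genes appear to be intronless retrocopies. The evidence comes from one group of fishes, but gives her reason to check.

She should choose the six plants, because a surplus of short reads over exons alone would leave both origins open. Under ordinary genomic alignment, long reads from complete copies should raise coverage across the introns too. That procedure can overlook real retrocopies, so she also needs a separate pass with a splice-aware program such as GMAP, including clipped and unmapped reads, to search for exons joined end to end.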